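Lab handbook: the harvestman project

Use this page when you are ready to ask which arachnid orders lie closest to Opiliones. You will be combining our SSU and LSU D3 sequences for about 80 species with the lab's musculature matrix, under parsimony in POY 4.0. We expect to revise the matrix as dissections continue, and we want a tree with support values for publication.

1. Align against structural templates, first within groups and then among them. Resolve doubtful folds with Mfold and RNAalifold, and check stems for compensatory changes, because misalignments will be frozen in.

2. Import confident regions as prealigned. This is the essential step, since with everything free, a matrix revision can alter the alignment and wipe out a molecular clade.

3. Make each ambiguous region its own unaligned fragment, including variable stem tips with loops, because structure cannot settle those positions.

4. Keep non-homologous helices apart, score helix presence once, and drop bases of novel helices. This is one workable way to avoid matching unrelated positions.

5. Use equal costs, fifth-state gaps and morphology at weight one. At these costs, the complete protocol holds ordinal relationships steadier between matrices, though that does not certify them as correct.

6. Search each data type separately too, so that you can see clades lost in combination.

7. Publish the constrained combined tree with Bremer values. Keep it even when a free search scores slightly lower, because looser alignment saves steps anyway.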